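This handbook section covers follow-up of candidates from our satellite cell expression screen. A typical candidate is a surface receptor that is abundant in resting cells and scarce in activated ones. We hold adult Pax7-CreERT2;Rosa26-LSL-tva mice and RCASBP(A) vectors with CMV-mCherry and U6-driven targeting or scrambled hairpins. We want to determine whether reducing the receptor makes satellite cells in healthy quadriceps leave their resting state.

1. Pilot the procedure, because supporting evidence is limited and other groups' results vary. Choose the dose and section number from the percentage of Pax7+ cells labeled.
2. Give tamoxifen and wait three days so that TVA appears.
3. **Inject concentrated virus by tail vein once daily for three days, and never injure the muscle.** Repeated dosing can yield scorable labeling despite the vector's bias toward division, whereas injury itself ends quiescence.
4. Include EdU during dosing to detect that bias, and inject TVA-negative animals to establish background.
5. Sample at 72 hours. Unlabeled fibers at this stage let you attribute later labeling to fusion.
6. Harvest three weeks after dosing and fix promptly to preserve cell state. Image mCherry, laminin, and Pax7 or MyoD.
7. Confirm a resting baseline. Scrambled-labeled single cells should be more than 95% Pax7+ and less than 5% MyoD+.
8. Compare MyoD+ fractions and the ratio of labeled fibers to labeled single cells per mouse. Increases indicate activation, and the ratio captures cells that have already fused.
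9. Limit claims to labeled cells, which may be a subset. Pool-wide loss requires a conditional knockout.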